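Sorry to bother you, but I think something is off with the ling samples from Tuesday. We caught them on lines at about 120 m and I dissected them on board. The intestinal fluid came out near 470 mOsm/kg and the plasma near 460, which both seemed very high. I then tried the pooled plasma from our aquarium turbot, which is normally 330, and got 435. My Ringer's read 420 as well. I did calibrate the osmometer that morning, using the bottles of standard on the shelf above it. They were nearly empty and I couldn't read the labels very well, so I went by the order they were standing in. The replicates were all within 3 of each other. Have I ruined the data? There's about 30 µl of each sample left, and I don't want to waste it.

You almost certainly haven't ruined anything. Your turbot plasma and Ringer's both read about 100 too high, which points to the calibration. Most likely the standards were out of order or weren't the values you assumed. Evaporation alone would concentrate them and make samples read low.

1. Keep the ling samples tightly capped and frozen while you sort out the instrument.

2. Recalibrate with fresh, clearly labelled standards of the values it asks for. If you have none, borrow some or wait.

3. Run the Ringer's and turbot plasma, which should return to their usual values. For an independent check, 9.46 g of dry sodium chloride in 1 kg of water gives 300 mOsm/kg.

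4. If they still read high, clean the probe or thermocouple as the manual describes and recalibrate, or use another osmometer.

5. Once the controls are right, thaw, mix and briefly spin the ling samples, then try one first. Check the volume required, since a vapour pressure instrument typically takes 10 µl but some freezing point models need 20 µl or more.

Judging by the turbot, I'd expect about 350 to 365 mOsm/kg, which is reasonable for line-caught fish, but report the rerun values. Set the old bottles aside and tell whoever looks after the osmometer, as others may have used Tuesday's calibration.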